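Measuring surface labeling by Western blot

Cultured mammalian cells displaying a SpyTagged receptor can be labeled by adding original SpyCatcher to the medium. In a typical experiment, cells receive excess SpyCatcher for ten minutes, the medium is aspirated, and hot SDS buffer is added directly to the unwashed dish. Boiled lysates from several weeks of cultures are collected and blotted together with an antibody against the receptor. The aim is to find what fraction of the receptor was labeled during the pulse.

Because the dishes are not washed, free SpyCatcher enters the lysate along with unlabeled receptor, and the two then share a tube for weeks. Boiling in SDS may not end their reaction permanently. Some SpyCatcher may refold and continue to couple, even to receptor that was inside the cell during the pulse. The antibody cannot distinguish this late conjugate from true labeling, and a second boil cannot break it. Older lysates may therefore appear better labeled.

The main remedy is to schedule the pulse around the electrophoresis.

1. Assemble the gel before treating the cells, and arrange for all pulses that day to end together.
2. Lyse in SDS buffer, heat at 95 °C for five minutes, and begin the run without delay.
3. Blot each day's cultures on that day's gel, always including the same lysate from cells that received no SpyCatcher.
4. Within the linear range of detection, calculate labeling as 1 − U/U0. Here U is the unshifted receptor signal and U0 is the signal from an equally loaded, matched untreated culture. The shared lysate allows comparison between blots.

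Where lysates must be banked, a large excess of free SpyTag peptide can be added before denaturation to consume the remaining SpyCatcher, and aliquots can be frozen at −80 °C. These precautions are reasonable but unproven, and evidence on the storage effect itself is sparse. To test them, divide a partly labeled lysate, running one portion immediately and another after the longest intended storage, with the usual thawing and warming. In addition, denature untreated lysate and SpyCatcher separately, combine them at the usual concentrations, and run the mixture before and after the same storage. Banking is acceptable only when the two portions agree within replicate variation and the mixture contains negligible conjugate.

Lysates already banked without this check give an upper limit on labeling, and a real estimate requires a new pulse.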